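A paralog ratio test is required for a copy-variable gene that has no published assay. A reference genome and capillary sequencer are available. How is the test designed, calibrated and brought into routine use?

Design one primer pair that amplifies both a sequence within the variable unit and a paralog of fixed copy number, giving products of slightly different lengths. Shared primers make the efficiencies nearly equal, so the product ratio tracks copy number.

Define the unit's boundaries, then search it against the genome with BLAT for pseudogenes or diverged repeats, preferably on another autosome. Aim for products of 100 to 350 bases, differing by about 3 to 20, with primers matching both loci perfectly. Use in silico PCR to exclude extra products, gnomAD to avoid primer-site variants and indels, and structural variant databases to check that the reference is stable. Aim for about three working assays with non-overlapping primer sites and different reference loci. An uncatalogued variant under a primer, especially in a pseudogene, can hide one target copy and give a clean integer that is one too low.

Label one primer with FAM or HEX. Start with 5 to 10 ng of DNA in 10 microlitres, 0.5 micromolar primers and 24 to 28 cycles, choosing the annealing temperature by gradient. A final extension of 30 minutes or more reduces split peaks from incomplete A addition. Run about 1 microlitre in formamide with a size standard, and divide the test peak area by the reference area, rejecting weak or saturated peaks. Confirm that the ratio holds across a DNA dilution series.

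For calibration, choose four to six DNAs spanning the copy range. Samples from the 1000 Genomes collection are convenient because public read depth supplies copy numbers, ideally confirmed by droplet PCR. Include them on every plate and regress ratio on known copy number. Then validate on 100 to 200 samples, looking for integer clusters, agreement between assays and consistent inheritance in trios.

In routine use, include a blank and about 10% blind duplicates, mix cases and controls across plates, and retain unrounded values. Repeat samples whose assays differ by more than about half a copy. If one assay stays a whole copy lower, sequence across its primer sites before averaging. Report calls resting on one assay as copies detected, not independently confirmed. Stock plenty of calibrator DNA at the outset.

If no suitable paralog exists, use droplet PCR, or MLPA when the boundaries vary.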